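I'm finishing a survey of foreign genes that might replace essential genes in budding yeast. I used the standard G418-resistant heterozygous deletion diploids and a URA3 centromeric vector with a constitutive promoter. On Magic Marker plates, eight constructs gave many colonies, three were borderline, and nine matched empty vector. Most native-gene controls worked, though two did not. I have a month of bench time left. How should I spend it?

Spend it dissecting tetrads from all twelve borderline and negative constructs, including those whose native controls worked. Selection plates can miss on the order of a third of true complementation, possibly because background masks weak growth. They can miss native rescue too, so your two failed controls may be fine.

Dissect twenty tetrads per construct onto nonselective plates, with both controls, and give them a week. Add more until you have roughly fifteen wild-type spores carrying the plasmid. Replicate onto G418, uracil dropout, and 5-FOA. Spores that grow on the first two but not the last are rescued, and if they recur, the gene complements. A third survivor counts, and so does a small one. Say "partial" if they are consistently smaller than native-rescued colonies.

Report failure only when none appear and the native gene rescues. If either control misbehaves in tetrads, leave that gene unresolved. Meanwhile, confirm plasmid dependence for your eight positives.

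My estimate is rough, and not every lab sees this gap, so check it by tabulating both assays side by side.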